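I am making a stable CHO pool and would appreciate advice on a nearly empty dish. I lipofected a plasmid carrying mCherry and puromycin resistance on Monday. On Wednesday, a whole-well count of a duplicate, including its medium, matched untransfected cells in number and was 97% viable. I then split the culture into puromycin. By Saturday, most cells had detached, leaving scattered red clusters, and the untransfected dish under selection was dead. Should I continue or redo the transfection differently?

Continue the selection as planned. Lipofection can kill sensitive cells by apoptosis within the first two days, and in that case it is worth repeating with a caspase inhibitor such as Q-VD-OPh, added just before the complexes and left in. Your Wednesday count shows that these cells came through transfection unharmed. They began dying only under puromycin, which is supposed to remove those lacking resistance, so an inhibitor is unnecessary. Replace the selective medium every two to three days, let the clusters expand, and confirm mCherry expression before freezing the pool.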